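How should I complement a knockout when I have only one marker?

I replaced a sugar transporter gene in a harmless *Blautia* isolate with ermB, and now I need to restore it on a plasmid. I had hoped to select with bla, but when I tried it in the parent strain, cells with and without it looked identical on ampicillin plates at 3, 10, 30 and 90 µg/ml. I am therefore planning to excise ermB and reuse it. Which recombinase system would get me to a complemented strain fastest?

Best answer: You may not need a recombinase. Your plates tested one drug in one medium, and bla could still work with carbenicillin or in broth. In *Eubacterium limosum*, for instance, it can be useless on ampicillin agar yet select on carbenicillin at roughly 15–25 µg/ml. The evidence is thin and may not carry over to *Blautia*, but checking is much less work than developing marker excision.

1. Put bla behind a strong promoter on an ermB plasmid and maintain it in the parent strain with erythromycin, so you know that the gene is present.

2. Test carbenicillin alongside ampicillin. This is the most important change, since further ampicillin plates cannot tell you how another drug behaves.

3. Titrate each separately at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, with marked and control cells on opposite halves of each plate. Your jump from 10 to 30 could skip an entire working range.

4. Find the lowest dose that completely stops the control and the highest that supports the marked strain. Selection is possible between them. If both stop at the same step, subdivide the interval below it.

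5. Repeat in broth, because maintaining the complemented strain may need a different drug or dose from isolating it.

6. Plate fresh transformants at a promising dose beside a no-DNA control, and confirm the plasmid by PCR. Dense patches can survive doses that single cells cannot.

7. Record a verdict for each drug and medium. Yours currently reads "not usable with ampicillin on agar at the doses tried; carbenicillin and broth untested."

If a window holds up, build your complementation plasmid with bla. If none does, try other genes, including different ones against the same drug, before committing to excision.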